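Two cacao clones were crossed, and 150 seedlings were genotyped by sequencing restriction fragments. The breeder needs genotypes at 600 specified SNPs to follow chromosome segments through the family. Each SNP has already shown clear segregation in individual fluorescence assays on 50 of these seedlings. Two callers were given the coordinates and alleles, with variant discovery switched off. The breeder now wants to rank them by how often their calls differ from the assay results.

A quick tally of mismatches would favour whichever caller leaves more difficult genotypes blank. Following how the calls arise shows how to make the planned comparison fair.

Each genotype is inferred from a small sample of reads. With d independent reads and no allele bias, a heterozygote shows only one allele with probability 2 × (1/2)^d, or one time in eight at four reads. Conversely, a misread base can make a homozygote appear heterozygous. Callers weigh these possibilities differently and withhold different calls.

If false heterozygotes occur independently with probability e, a monomorphic position appears variable in at least one of n seedlings with probability 1 − (1 − e)^n. Across K such positions, the expected number of spurious SNPs is

K[1 − (1 − e)^n].

In a discovery run K is enormous, which is why a test at segregating markers alone can miss a major difference between callers. Here discovery was off and all 600 SNPs are known to segregate. K is zero, so there is no hidden class of false sites, and comparison with the assays is the right test.

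What remains is to estimate error per call. If a program makes C calls that can be checked, each with an average mismatch probability p, the expected mismatch count D is Cp. The estimate is therefore p = D/C, obtained as follows.

1. Match seedling identities and allele coding across the data sets, and omit failed samples.
2. Apply a genotype quality threshold to each caller.
3. In the 50 assayed seedlings, count C and D and calculate D/C.
4. Vary the threshold, recording the calls retained among all seedlings each time.
5. Compare the callers at equal numbers of retained calls, since their quality scales differ.

The breeder should use the caller and threshold with the smaller D/C at the completeness needed to follow the segments.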